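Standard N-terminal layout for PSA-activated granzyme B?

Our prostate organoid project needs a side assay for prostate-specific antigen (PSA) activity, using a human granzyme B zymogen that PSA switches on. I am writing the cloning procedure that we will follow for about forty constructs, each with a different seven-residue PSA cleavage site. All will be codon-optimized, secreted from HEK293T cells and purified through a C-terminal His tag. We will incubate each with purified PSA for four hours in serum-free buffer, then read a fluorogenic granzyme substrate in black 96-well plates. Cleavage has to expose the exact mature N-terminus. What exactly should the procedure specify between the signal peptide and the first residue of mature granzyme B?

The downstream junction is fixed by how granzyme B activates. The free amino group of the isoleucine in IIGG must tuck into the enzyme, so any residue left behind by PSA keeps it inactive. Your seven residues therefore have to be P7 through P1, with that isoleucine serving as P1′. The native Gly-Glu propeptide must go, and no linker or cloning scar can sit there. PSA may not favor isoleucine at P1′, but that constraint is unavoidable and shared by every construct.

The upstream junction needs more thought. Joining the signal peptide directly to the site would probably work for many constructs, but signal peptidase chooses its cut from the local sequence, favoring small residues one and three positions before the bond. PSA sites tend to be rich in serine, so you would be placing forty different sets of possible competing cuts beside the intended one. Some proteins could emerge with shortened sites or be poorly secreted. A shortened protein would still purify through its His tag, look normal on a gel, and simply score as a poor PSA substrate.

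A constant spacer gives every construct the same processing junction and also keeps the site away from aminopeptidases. That argument does not establish that any spacer will give you a usable zymogen. These residues form its whole propeptide, and propeptides can affect folding and secretion as well as keep an enzyme off. Is there a sequence that already does this job on the same fold? Trypsinogen's acidic enterokinase segment, DDDDK, is a natural candidate.

Whether granzyme B benefits from it cannot be read from the sequence, and had to be tested experimentally. With the PSA site alone, expression tends to be much lower, and activity can be undetectable after four hours with PSA. Keeping DDDDK ahead of the site gives an activatable enzyme. The evidence is narrow, and better folding or site presentation are only possible explanations. A poor scaffold could nonetheless make all forty sites look bad.

Specify signal peptide, DDDDK, the seven-residue site from P7 to P1, then immediately IIGG, with no Gly-Glu or scar. Omitting the acidic segment risks low yield and little activity. Before cloning the full set, compare one site with and without it, recording yield and PSA-induced activity per milligram.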